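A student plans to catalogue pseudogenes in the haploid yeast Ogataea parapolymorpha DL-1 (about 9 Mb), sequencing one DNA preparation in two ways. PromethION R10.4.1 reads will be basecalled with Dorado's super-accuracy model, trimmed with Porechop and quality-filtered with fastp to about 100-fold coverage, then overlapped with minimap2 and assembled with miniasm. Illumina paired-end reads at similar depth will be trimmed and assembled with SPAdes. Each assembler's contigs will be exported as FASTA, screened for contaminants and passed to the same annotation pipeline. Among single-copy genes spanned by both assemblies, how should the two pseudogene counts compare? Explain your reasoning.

Both assemblies come from the same DNA, so any difference among shared genes will reflect errors in the contigs. Small insertions and deletions matter most, because an annotation pipeline reads the resulting frameshifts as evidence of pseudogenes.

You might expect 100-fold R10.4.1 coverage to average those errors away, and it largely would if a consensus were computed. However, miniasm has no consensus step. It lays out overlapping reads and joins pieces of them, and nothing in this plan polishes the result. Porechop and fastp only trim and filter here. The depth therefore helps contiguity, while the contigs keep the error rate of individual reads, roughly 1%.

That is ample to distort the count. As a rough illustration, one indel every 500 to 1,000 bases would give a 1.5 kb coding sequence 1.5 to 3 indels on average, so most genes would carry at least one. SPAdes, working from deep Illumina coverage, should leave very few. Its main weakness is fragmentation at repeats, which you largely remove by comparing only single-copy genes spanned by both assemblies.

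Expect far more apparent pseudogenes in the miniasm assembly, plausibly thousands of disrupted genes against a small number from SPAdes, although the pipeline may label some as split or missing instead. The SPAdes count will be much closer to the truth. Before annotating, the student should polish the miniasm contigs with Racon and Medaka, or use a consensus-producing assembler such as Flye, ideally followed by Illumina polishing. The counts should then nearly agree, and remaining disruptions can be checked against the mapped reads.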